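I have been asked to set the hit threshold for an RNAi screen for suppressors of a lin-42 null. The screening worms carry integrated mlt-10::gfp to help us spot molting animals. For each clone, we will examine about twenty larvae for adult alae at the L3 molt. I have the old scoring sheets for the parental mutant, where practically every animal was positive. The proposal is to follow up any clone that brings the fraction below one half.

Those sheets come from someone inspecting cuticles under DIC, which needs no fluorescence, so they describe worms without our reporter. That matters because mlt-10::gfp can itself eliminate precocious alae in most lin-42 nulls. Even empty vector could pass the proposed threshold.

I need a baseline for the actual screening strain first. I'll hatch marked and unmarked mutants onto empty-vector bacteria, uncrowded and never starved, plating over four times what I need to cover early arrest. After confirming my staging, I'll score about twenty of each and compare any alae and complete alae by Fisher's exact test.

If the marker lowers either fraction, we'll screen unmarked worms and stage them by vulval invagination. Switching to scm::gfp would probably be worse, since it nearly abolishes these alae. The elt-5 mCherry reporter appears to preserve them, but would need its own test, as the evidence covers only one null allele.

I'll then set the cutoff against the chosen strain's empty-vector control, and confirm every hit without a reporter.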